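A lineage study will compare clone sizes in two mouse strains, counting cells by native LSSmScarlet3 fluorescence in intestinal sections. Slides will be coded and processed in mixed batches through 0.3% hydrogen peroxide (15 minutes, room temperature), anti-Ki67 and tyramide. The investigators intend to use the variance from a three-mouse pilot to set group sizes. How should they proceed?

Batch differences will not masquerade as strain differences, because each batch contains both. Replication, though, deals only with scatter. When processing erodes the signal being counted, every replicate shares the error, and more of them merely make a wrong answer precise. Peroxide applied for the Ki67 stain can push reporter cells below detection, so clones would shrink or vanish, and the pilot variance would describe only the brightest survivors.

The staining must therefore be settled before the sample size. Despite its resistance to acid and denaturants, LSSmScarlet3 can be wholly quenched by this low-dose block. Omit it, and detect Ki67 with a far-red fluorophore-conjugated secondary. Image the same clones before and after the full procedure at identical settings, with a buffer-only section for comparison. Divide background-subtracted intensity afterwards by that before, and check that dim cells are still counted. Then run the three-mouse pilot without peroxide and calculate group sizes from those counts.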